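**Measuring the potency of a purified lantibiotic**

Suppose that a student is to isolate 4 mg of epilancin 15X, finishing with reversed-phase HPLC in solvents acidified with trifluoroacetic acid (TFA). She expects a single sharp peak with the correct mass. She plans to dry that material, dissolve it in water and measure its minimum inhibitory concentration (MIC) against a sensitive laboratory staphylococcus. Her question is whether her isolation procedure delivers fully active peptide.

An MIC obtained so directly would make the peptide look much weaker than it can be, and might lead her to abandon a sound isolation procedure. The same material gives much lower MICs after repeated lyophilization from dilute hydrochloric acid. Neither a clean peak nor a correct mass warns of the difference.

Residual trifluoroacetate is the likely explanation, although the treatment may also help the peptide dissolve or disperse aggregates. Freeze-drying removes free TFA but leaves the anion paired with basic residues. Hydrochloric acid converts that anion to volatile TFA, and the peptide remains as a chloride salt.

The student should therefore set aside four to five days. She first adds enough water to the pooled fractions for them to freeze well and lyophilizes them. She then dissolves the residue in 2 mM HCl, using 3 mL per mg as a starting volume, or 12 mL for her sample. Much stronger acid risks damaging the dehydroamino acids. She freezes the solution in liquid nitrogen and lyophilizes it overnight. She carries out this acid cycle at least three times, a schedule that is known to work, although the fewest rounds needed is unsettled.

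The final solid is dissolved in sterile water. Concentration is measured at this stage, since the salt now has a different mass and every transfer loses a little peptide. Mass spectrometry confirms that the molecule is intact, while a statement that trifluoroacetate has been eliminated would require fluorine NMR or ion chromatography. She then assays a twofold series from 20 down to 0.01 µM.

Exchanged epilancin 15X inhibits sensitive staphylococci below about 1 µM, though another test species can shift the value more than tenfold. She should judge her isolation procedure by the MIC of the exchanged peptide against her sensitive strain, and make the exchange part of every later preparation.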